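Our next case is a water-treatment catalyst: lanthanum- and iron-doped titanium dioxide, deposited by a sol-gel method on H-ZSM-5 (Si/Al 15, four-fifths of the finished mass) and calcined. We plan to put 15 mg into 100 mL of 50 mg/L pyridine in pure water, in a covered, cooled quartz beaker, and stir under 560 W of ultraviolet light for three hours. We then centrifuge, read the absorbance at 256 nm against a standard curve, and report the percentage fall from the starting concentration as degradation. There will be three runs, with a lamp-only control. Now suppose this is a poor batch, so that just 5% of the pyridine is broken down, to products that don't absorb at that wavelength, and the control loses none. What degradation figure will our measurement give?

Let's put the amounts side by side. We have 100 mL at 50 mg/L, which is 5 mg of pyridine, or about 63 micromoles. Breaking down 5% removes about 3 micromoles. Our measurement, though, counts everything that leaves the liquid, so we need to know how much the solid can hold.

Four-fifths of 15 mg is 12 mg of H-ZSM-5. At Si/Al 15, one framework atom in sixteen is aluminium, giving roughly 1 millimole of acid sites per gram, or 12 micromoles in our beaker. Pyridine fits the channels and binds strongly to those sites as pyridinium. At one molecule per site, we remove about 1 mg, or 20% of the starting amount. To be negligible beside the real degradation, nearly all those sites would have to be inaccessible.

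Will they fill? We have a fivefold excess of pyridine, and three hours of stirring should be ample for a fine powder. Water competes poorly with this base. Calcination, metal exchange and titania at the pore mouths may cost us some sites, while physical adsorption adds some capacity. The bound pyridine then goes into the pellet, and the lamp-only control cannot reveal this because it contains no solid.

We might also worry that acidification raises the absorbance, since pyridinium absorbs more strongly. But the zeolite's acidity stays on the solid, and the solution should remain near neutral, above pyridine's pKa of 5.2, so that effect should be small.

We should therefore expect apparent degradation of roughly 25%, perhaps 15–30%, although only 5% has been destroyed. Most of the figure is adsorption. To separate them, we should run a matched three-hour dark suspension, equilibrate before taking the illumination baseline, and ideally extract the pellet to account for the pyridine remaining there.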